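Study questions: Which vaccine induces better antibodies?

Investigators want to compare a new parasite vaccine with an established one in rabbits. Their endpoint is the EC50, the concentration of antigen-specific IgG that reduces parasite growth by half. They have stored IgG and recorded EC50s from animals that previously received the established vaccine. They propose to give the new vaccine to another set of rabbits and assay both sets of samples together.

**1. Would a twofold EC50 difference show that the vaccines differ?**

No. Cohorts receiving the same vaccine can differ two- to threefold in potency per microgram of specific IgG. Assaying samples together removes measurement drift but leaves this difference intact. The supporting evidence is narrow, so the shift's size and direction in another system are uncertain.

**2. What should the investigators do instead?**

They should randomly allocate one batch of rabbits to the new vaccine, the established regimen and negative controls, sharing facility, immunization period and interval from last dose to bleed. They should estimate each animal's EC50 and report the geometric mean ratio, with its confidence interval, from the concurrent vaccine groups alone. If that is impossible, the comparison is exploratory.

**3. What is the stored IgG good for?**

Kept as a separate group, it permits two checks. Comparing its repeated and recorded values tests for drift or storage damage. If that check passes, comparing it with the freshly immunized established-vaccine group tests for a cohort or vaccine-lot effect.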